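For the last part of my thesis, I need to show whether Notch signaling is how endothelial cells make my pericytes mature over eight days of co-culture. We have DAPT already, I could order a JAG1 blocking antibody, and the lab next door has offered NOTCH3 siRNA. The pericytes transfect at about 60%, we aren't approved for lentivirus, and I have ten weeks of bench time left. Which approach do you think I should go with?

I'd make NOTCH3 siRNA in the pericytes your main experiment, with DAPT as supporting evidence. Only the siRNA places the requirement in the pericytes, since DAPT and a JAG1 antibody also act on the endothelium. The catch is that knockdown may fade before day 8, and retransfecting the co-culture would expose both cell types.

Spend the first two weeks checking that. Try two independent siRNAs at 10 to 25 nM against a nontargeting control, transfect a day before co-culture, and measure NOTCH3 protein and a target such as HEYL on days 2, 4 and 8. Do this in co-culture, because endothelial contact induces NOTCH3. Your 60% may be an underestimate if it came from a plasmid, as siRNA usually enters more easily.

Alongside, run 10 µM DAPT, refreshed daily, over days 0 to 4, 4 to 8, and throughout, with matched DMSO. If early treatment is enough to prevent maturation, transient knockdown has a good chance. If Notch is needed throughout and knockdown fades, read the siRNA experiment around day 4, provided your markers have risen by then. If continuous DAPT suppresses HEYL but leaves maturation intact, canonical Notch is probably not required, which is still a thesis result.

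Use weeks three to seven for three independent experiments, including pericytes alone, and keep the last three for repeats. Measure maturation specifically in pericytes, by imaging or after removing CD31-positive cells, so changing cell proportions can't mislead you. Costaining for NOTCH3 also lets you compare depleted cells with their undepleted neighbors in the same well.

I'd order the JAG1 antibody only if the pilot shows weak or short-lived knockdown, so check delivery times now. It can be replenished for all eight days, and together with DAPT would support a requirement for JAG1 and Notch, though without establishing which cell receives the signal.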